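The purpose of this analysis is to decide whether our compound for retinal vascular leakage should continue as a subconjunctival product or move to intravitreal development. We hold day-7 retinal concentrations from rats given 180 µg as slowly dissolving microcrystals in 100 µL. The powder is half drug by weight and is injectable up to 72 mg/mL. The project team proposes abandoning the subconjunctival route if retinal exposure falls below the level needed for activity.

A shortfall at 100 µL will not by itself end the route. The same dose in a compact depot may give several times the retinal level. Although dilution spreads crystals over more sclera, it may also increase removal by conjunctival blood and lymph.

Any shortfall will trigger these steps.

1. Prepare the minimum volume, calculated as dose/(drug fraction × maximum solids concentration). Here, 180/(0.5 × 72) gives 5 µL. Verify the dose leaving the needle.

2. Randomize rats to posterior injections of 5 or 100 µL, differing only in saline, and note leakage.

3. Size each group as 1 + 16(s/ln R)², taking s from our natural-log concentrations and the fold difference R as 3. If s is 0.9, twelve rats give about 80% power at two-sided 5% significance.

4. Compare the 5 µL geometric mean and its confidence interval with the activity threshold, and base the decision on that.

We will not multiply existing values by an assumed gain, because the evidence is sparse and the mechanism unconfirmed. A pass will need confirmation in larger eyes, where lower levels are expected.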